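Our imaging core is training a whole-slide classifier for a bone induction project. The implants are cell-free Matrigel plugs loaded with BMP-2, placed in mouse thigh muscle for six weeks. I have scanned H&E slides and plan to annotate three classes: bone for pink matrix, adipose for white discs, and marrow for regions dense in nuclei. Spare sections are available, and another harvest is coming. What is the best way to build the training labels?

Base the labels on independent stains. Your plugs contain gel even though they contain no donor cells, and remnants of it can appear as white discs. A classifier taught that all discs are adipose will agree beautifully with your annotations while overestimating fat.

Immunostain adjacent sections for perilipin and align them with the scans. At the coming harvest, keep some tissue out of paraffin and cut cryosections for Oil Red O. Both runs need a matched fatty control. Assign "adipose" where discs have perilipin borders and the frozen material supports lipid content. Add a "non-adipocytic space" class for negatives, and leave untested discs out of training. If the model cannot separate the two on held-out implants, measure fat directly on perilipin slides. How often gel mimics fat in BMP-2 plugs is uncertain, and true adipocytes may well be present.

Nuclear density is similarly ambiguous, so add an "infiltrate" class. Reserve "marrow-like" for regions that resemble native marrow, with sinusoids, megakaryocytes and a mixture of hematopoietic precursors.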